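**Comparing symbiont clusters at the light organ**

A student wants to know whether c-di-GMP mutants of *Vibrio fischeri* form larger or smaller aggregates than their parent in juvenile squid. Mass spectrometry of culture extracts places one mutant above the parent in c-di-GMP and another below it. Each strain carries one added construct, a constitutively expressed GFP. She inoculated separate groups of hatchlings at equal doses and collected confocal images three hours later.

Outline the aggregates in the GFP images, applying one segmentation rule to all three strains. Record the count and total area for every squid, entering zero where none formed. Then compare strains with the animal as the unit of replication, allowing for clutch or day. Report confidence intervals, since aggregate size varies widely and modest differences take many animals to resolve.

Such a comparison needs more care when the fluorescence comes from a c-di-GMP biosensor. Expression of that construct climbs with the messenger, and it can disturb aggregation in the strain that induces it most. Sizes must then come from separate animals given plainly labeled bacteria. Here, constitutive GFP is already the only label, and the messenger was measured chemically in extracts. There is no sensor to induce, so the existing images answer the question without additional strains or animals.

The student can report the size ranking as she finds it. She should describe the mass spectrometry values as levels in culture, because that is where they were measured.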